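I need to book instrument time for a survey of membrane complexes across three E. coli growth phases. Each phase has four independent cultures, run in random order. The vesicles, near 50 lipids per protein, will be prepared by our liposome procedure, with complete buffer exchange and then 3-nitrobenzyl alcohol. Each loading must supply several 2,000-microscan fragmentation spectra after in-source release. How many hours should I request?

Instrument drift is the usual concern, but random order keeps it from systematically favouring a phase.

My timetable does assume that a procedure will perform equally well on a different material. When composition changes greatly, both the treatment needed and the sample's useful life can change.

These membranes have about a twentieth of a lipid-rich liposome's lipid, so strong supercharging is probably unnecessary, and their crowding encourages aggregation. If sprays stop early, I'll have booked too little time and will finish with missing identifications.

I should settle the solution first, with an agent mild enough to suit this ratio. Plain glycerol, ordinarily removed, releases complexes in the source and can sustain about two hours of spraying. I'll pilot 5% (v/v) in 500 mM ammonium acetate at about 300 μg/mL protein, beside a glycerol-free aliquot. If it lasts through my full set of spectra, I'll book twelve times that duration, plus changeovers.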